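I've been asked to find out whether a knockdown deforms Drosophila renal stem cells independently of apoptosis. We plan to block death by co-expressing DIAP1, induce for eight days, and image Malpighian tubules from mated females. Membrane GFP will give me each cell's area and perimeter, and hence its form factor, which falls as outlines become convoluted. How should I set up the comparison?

I'll be comparing a calculated score across groups that might differ in something else that moves it. Whichever group has more of that incidental trait will seem to have more of the property I care about. Network biologists meet this when disease genes look unusually connected beside random genes, partly because they belong to functions with unusual wiring. Controls with matching functions usually narrow the gap.

My score is convolution, and the incidental trait could be size. If blocking death enlarges cells, and big cells have wavier edges, I could blame the knockdown for a defect that my rescue construct supplied.

In intestinal stem cells, DIAP1 alone can cause enlargement, for unknown reasons, and larger cells are more convoluted regardless of genotype. For tubules that's only a suspicion, so I'll test both links. I need age-matched controls, DIAP1 alone, knockdown alone and the combination. I'll compare areas first, crediting only enlargement beyond DIAP1 alone as independent of apoptosis. Then I'll plot form factor against area in each genotype. If sizes differ and shape follows size, I'll compare the combination with each single treatment within a shared area range, using one median per fly, and show the unadjusted results alongside.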